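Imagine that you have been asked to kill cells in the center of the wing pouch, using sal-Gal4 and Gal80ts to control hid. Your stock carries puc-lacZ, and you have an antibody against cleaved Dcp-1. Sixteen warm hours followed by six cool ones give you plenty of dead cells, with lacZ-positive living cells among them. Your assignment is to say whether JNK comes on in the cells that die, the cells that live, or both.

Your clock helps decide that answer. Dying cells need hours to build up reporter, then lose it as apoptosis advances. Your long pulse can leave only survivors labeled, while dissecting straight after a short one shows hardly any induction. Aim between those stages, even though fewer cells die. Give six hours at 30 °C, then six at 18 °C, and look for lacZ in both populations. That schedule is approximate and may vary with the driver, so check recoveries of 0, 6, 12 and 24 hours before calling either population negative.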